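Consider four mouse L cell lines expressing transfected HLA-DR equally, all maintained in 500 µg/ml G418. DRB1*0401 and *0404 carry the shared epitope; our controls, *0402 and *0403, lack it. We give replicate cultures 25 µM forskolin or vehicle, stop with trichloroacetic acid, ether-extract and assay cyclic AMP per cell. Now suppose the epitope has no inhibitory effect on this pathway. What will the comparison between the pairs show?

The cyclic AMP begins as ATP, converted by adenylyl cyclase when forskolin binds the enzyme directly. One possible distortion is that the control alleles enhance this production, making the epitope-positive pair look inhibited. That would require both *0402 and *0403 to stimulate the pathway in a way that *0401 and *0404 do not. Yet these are closely related molecules, equally expressed, with no added ligand engaging them. Any general effect of transfection, surface DR or G418 is shared by all four lines, so a boost confined to the controls is unlikely.

Once made, cyclic AMP can remain inside, be hydrolysed by phosphodiesterases or be exported. Separately derived lines can differ in these rates, and in cell size, so the values per cell need not coincide. To mimic convincing inhibition, however, such differences would have to lower both epitope-positive lines by clearly more than the spread within each pair. That can happen by chance with two lines per group, but nothing here favours that direction.

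Trichloroacetic acid then stops synthesis and breakdown and releases protein-bound nucleotide. Protein goes into the pellet, while cyclic AMP stays in solution, apart from a little trapped liquid. Any exported fraction is lost if the medium was removed first. Ether takes up the acid and leaves the charged nucleotide in the aqueous phase. Small transfer losses or residual acid could shift the assay values, but neither depends on the DR allele, so they should not separate the pairs.

With no inhibitory effect of the epitope, all four lines should therefore show low cyclic AMP with vehicle and a marked rise with forskolin. The *0401 and *0404 lines should reach broadly the same levels per cell as *0402 and *0403, with some line-to-line scatter but no consistent deficit in the shared-epitope pair.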